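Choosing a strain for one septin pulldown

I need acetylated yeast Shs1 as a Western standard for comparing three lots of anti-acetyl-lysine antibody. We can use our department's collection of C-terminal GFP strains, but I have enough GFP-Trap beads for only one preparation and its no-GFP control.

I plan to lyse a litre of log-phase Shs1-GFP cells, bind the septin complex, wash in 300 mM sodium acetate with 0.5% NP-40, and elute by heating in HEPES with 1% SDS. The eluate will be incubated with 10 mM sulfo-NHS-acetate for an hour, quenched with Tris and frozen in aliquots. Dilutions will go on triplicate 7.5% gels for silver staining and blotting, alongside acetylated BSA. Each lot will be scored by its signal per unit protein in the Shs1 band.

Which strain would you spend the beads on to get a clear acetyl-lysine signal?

Your score depends on Shs1 having a band to itself. Untagged Shs1 is about 63 kDa, uncomfortably close to Cdc3 at 60 kDa, and sulfo-NHS-acetate will label both. Pulling on another subunit could add to the crowding, since Cdc10-GFP is about 64 kDa and Cdc11-GFP about 75 kDa, and septins don't always run at their predicted sizes. Tagging Shs1 takes it to about 90 kDa, which should clear its partners on a 7.5% gel.

The price is that GFP brings about twenty lysines of its own, so perhaps a third of the signal could come from the tag. That would matter if you were measuring native Shs1 acetylation or testing a site-specific antibody. For comparing general anti-acetyl-lysine lots, all three see the same acetylated fusion, so the comparison remains fair.

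Yield should be adequate. A litre of log-phase culture holds around twenty billion cells, and a few thousand copies per cell comes to roughly 10 µg of fusion. Even 10% recovery gives you fifty lanes at 20 ng, which should be visible by silver and, with many acetyl groups per molecule, by blotting.

Nor should the reagent run short. Assuming a 100 µL eluate, you have a micromole of it against a few tens of nanomoles of lysine, even allowing generously for other septins and shed nanobody. HEPES and leftover acetate bring no competing primary amines, SDS exposes buried lysines, and Tris arrives only at the quench. Any free nanobody will run far below your band, and the no-GFP control will show whether a bead contaminant runs with it. Losing some partner septins in the wash would cost you nothing when Shs1 itself carries the tag.

I would spend the beads on Shs1-GFP and run the preparation as you describe. I am fairly confident it will give a clear, well separated signal.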